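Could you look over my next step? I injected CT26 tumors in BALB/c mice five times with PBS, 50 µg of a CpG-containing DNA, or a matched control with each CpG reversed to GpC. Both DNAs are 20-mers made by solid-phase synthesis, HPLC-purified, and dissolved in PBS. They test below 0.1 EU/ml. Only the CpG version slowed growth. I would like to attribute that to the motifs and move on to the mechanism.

Make the direct comparison between the CpG and GpC groups your primary analysis, since it isolates the motifs. Model log tumor volume over time, allow for repeated measurements within mice, and report the difference in growth rate with its uncertainty. If that difference is clear and the backbone chemistry matches, your interpretation is sound.

Attributing a delay to CpG becomes risky when the injected material is plasmid harvested from bacteria. Immune-activating substances can follow it through a purification kit and escape the endotoxin assay, which is why such stocks deserve Triton X-114 extraction first. Your oligonucleotides were assembled chemically and were never part of a bacterial lysate. That source of carryover is absent, so use them as supplied.

For the mechanism, test both sequences on mouse TLR9 reporter cells alongside the parental reporter line. Then repeat the treatment in TLR9-deficient and wild-type hosts on the BALB/c background, randomizing by starting tumor size and measuring blind. Loss of the benefit in deficient animals would support sensing through host TLR9.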